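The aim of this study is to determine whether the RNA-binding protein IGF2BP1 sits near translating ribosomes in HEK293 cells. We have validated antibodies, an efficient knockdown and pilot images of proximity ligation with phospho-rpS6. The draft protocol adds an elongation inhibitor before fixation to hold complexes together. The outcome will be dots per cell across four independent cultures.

We will first verify that the pretreatment preserves the signal seen with vehicle alone. Stalled ribosomes can lose their regulators, so an irreversible block such as emetine is no assurance of preservation.

The candidate is cycloheximide at 100 µg/ml for 15 minutes at 37 °C, followed by prompt fixation. For each culture, retention will be calculated as (candidate − knockdown)/(vehicle − knockdown). Parallel blots will measure phosphorylated and total eIF2α to detect initiation arrest, plus IGF2BP1 and phosphorylated and total rpS6 to detect altered epitope supply.

Acceptance requires both retention near one and baseline eIF2α phosphorylation. If either fails, we will reduce the dose or time, or fix without drug.

Separate disruption arms will receive puromycin or cycloheximide at 200 µg/ml for one hour. Both should lose many dots if the association requires translation. Sucrose gradients will test whether IGF2BP1 accompanies polysomes after mild cycloheximide and departs after puromycin.

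These conditions rest on evidence from a single protein, so we specify the expected direction without an effect size.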